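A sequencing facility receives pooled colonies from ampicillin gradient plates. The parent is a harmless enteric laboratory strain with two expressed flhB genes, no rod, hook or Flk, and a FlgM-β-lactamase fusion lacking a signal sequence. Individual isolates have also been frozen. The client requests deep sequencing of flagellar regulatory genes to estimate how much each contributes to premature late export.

The right targets follow from counting the ways to survive. Let B be the frequency of recessive flhB mutants, S that of secY (prl) mutants exporting the unchanged fusion through Sec, P that of pore mutants, and R the remainder.

With one flhB copy, the Sec share is S/(B + S + P + R), which is tiny because B dominates. A second copy removes B, giving S/(S + P + R). If S and P are similar and R is small, this approaches one half, all invisible to a flagellar panel. Evidence for those relative sizes is thin, so measure them.

P exists because switching requires FliK to act on FlhB. An impaired pore probably prolongs that opportunity, so no measurable structure is needed.

Therefore, add secY, fliP, fliQ and fliR to the panel. Delete fliP in the frozen isolates, and check those still resistant for secY changes and flgA fusions. Calculate each gene's contribution only among independent isolates that become sensitive. Confirm pore alleles by showing that fliK deletion and flk restoration each block export.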